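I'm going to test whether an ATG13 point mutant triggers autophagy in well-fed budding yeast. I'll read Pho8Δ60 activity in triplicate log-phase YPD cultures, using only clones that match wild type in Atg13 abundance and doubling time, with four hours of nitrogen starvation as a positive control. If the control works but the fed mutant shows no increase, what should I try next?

Most people would suspect poor expression, but your choice of clones takes care of that. I would look instead at your reliance on a standing amount to reveal a rate. Whatever is removed soon after arriving looks scarce, however steadily it comes. The IL-10 receptor, for example, is rarely seen in compartments bearing an autophagy marker, probably because its visits are brief, and genotypes separate once a drug slows its passage.

Your activated enzyme is continually divided among new cells. That is probably why an active mutant can resemble wild type in YPD, and it could cost you a good allele. Matched growth leaves both strains near background, while your starved control escapes dilution.

So stop division before giving up. Split cultures at OD600 0.3, ideally in synthetic medium, and give half fresh hydroxyurea at 200 mM. Unlike rapamycin, this leaves the autophagy repressor TORC1 active. Compare activity per unit protein at four and eight hours, looking for a climb in the mutant while treated wild type stays flat.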